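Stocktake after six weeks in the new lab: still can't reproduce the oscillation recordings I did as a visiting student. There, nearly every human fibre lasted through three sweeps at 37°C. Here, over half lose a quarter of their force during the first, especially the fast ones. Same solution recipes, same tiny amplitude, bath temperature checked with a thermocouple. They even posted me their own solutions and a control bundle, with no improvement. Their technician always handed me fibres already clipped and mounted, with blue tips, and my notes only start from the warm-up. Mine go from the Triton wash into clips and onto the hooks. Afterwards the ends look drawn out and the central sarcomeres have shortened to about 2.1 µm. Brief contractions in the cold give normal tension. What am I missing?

I'm almost certainly missing end fixation. The blue tips were probably dyed glutaraldehyde, and my unfixed ends are yielding and letting the centre shorten. Properly prepared, even human IIA fibres usually tolerate about three minutes of activation with tiny oscillations at 37°C.

I'll ask the technician for their recipe. Meanwhile, I'll put fibres into cold rigor and, with gloves and ventilation, treat only the tips with about 1% glutaraldehyde in rigor solution containing 30% glycerol and toluidine blue, starting at 30 seconds. Then I'll rinse well, relax and clip over the blue, keeping fixative tools separate and counting only unfixed length. Before warming, I'll activate once at 15°C, which seems to stabilise fibres, then relax and reset sarcomeres to 2.65 µm.

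Six fixed and six unfixed fibres from their bundle should settle it, if fixation holds sarcomere length and about 90% of force through three sweeps. If the ends still stretch, I'll fix longer. If cold tension drops, fixative has spread and I need smaller drops.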